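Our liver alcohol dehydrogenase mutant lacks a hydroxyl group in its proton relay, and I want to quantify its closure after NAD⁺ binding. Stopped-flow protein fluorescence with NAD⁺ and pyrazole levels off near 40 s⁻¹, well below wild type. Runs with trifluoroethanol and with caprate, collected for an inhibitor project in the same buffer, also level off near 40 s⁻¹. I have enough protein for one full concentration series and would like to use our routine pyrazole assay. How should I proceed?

Use your routine assay. Pyrazole misleads when a mutation slows the deprotonation and adduct formation that follow its binding, since no concentration can accelerate those events. That would make pyrazole slower than a trap with simpler chemistry. Your three ligands reach the same limit, including caprate, which neither deprotonates nor forms an adduct. The slow step is therefore one they share, and reading it as closure is reasonable.

1. Put enzyme in one syringe and NAD⁺ plus pyrazole in the other. Aim for about 2 µM sites, and keep your present buffer and temperature.

2. Cover roughly 0.05–1 mM NAD⁺ at several pyrazole concentrations on both sides of half-saturation. Extend the range if the rates are still climbing.

3. Excite at 295 nm and collect emission at 320–340 nm. Average several shots per condition, fit an exponential, and inspect the residuals.

4. With A for NAD⁺ and L for pyrazole, fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Leave out the K_ia term if the data cannot define it. If pyrazole concentration makes no difference, a hyperbola in NAD⁺ is enough.

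5. Collect the matching series for wild type, and compare both k_lim and k_lim/K_A.

6. To separate closing from reopening, fit all the progress curves together by numerically integrating the binding, closure and trapping steps. Assign each enzyme species its own fluorescence factor.

7. Confirm that the dissociation constants implied by the fit agree with steady-state values.

Report the constants with their uncertainties as estimates from a model in which the ligand binds after closure. Mention the agreement among the three ligands in your write-up. You need not spend any of the remaining protein on further traps.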